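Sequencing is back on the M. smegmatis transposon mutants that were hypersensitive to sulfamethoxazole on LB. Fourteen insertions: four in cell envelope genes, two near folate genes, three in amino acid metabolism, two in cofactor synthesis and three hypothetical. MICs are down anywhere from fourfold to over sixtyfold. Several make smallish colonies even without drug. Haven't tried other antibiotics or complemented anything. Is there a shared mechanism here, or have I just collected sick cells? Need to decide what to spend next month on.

You probably have a mixture of a few folate-related mutants, some permeable ones and some that are simply sick. Amino acid and cofactor defects could converge on PABA supply or one-carbon metabolism. Check those hits for metH and vitamin B12 synthesis (cob) genes: MetH needs B12 to recycle methylfolate, so losing either traps folate and sensitizes cells to sulfonamides. I would still test specificity before pursuing a shared mechanism.

- In week one, measure growth rates and MICs for all fourteen and the parent against sulfamethoxazole, trimethoprim, rifampicin, vancomycin and ciprofloxacin. Match inocula carefully, since sulfonamide MICs depend on them, and read at comparable drug-free growth. Antifolate-only shifts suggest a specific mechanism, large rifampicin and vancomycin shifts suggest permeability, and modest shifts across the board that track slow growth suggest sickness.
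- In week two, test the specific mutants in defined medium, since LB contains sulfonamide antagonists. Add PABA, methionine or the predicted missing nutrient, with and without drug. PABA also protects the parent, so look for a supplement that closes the gap between strains. If you have cob or metH hits, include B12, which should restore resistance in cob mutants but not metH mutants.
- Spend the remaining fortnight complementing the best three or four with an integrating vector, alongside empty-vector controls. Order primers for the two folate-adjacent insertions and any metH or cob hits now, allowing for effects on neighboring genes.

Favor large, selective shifts, especially in hypothetical genes, and keep small-colony mutants that qualify, because real folate limitation also slows growth. If everything is broadly sensitive, pursue the healthiest envelope mutant or rescreen with an unrelated drug as a counterscreen.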